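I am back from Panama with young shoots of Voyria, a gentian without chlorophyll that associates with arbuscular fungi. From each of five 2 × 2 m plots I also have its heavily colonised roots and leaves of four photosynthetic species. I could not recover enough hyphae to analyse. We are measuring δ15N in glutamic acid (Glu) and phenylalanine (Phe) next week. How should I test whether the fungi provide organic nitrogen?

Your values will be the product of two successive shifts. The fungus first enriches Glu relative to autotrophs. The plant then enriches Phe, by perhaps 10–20‰ over the fungus, while adding little to Glu. Deamination during phenylpropanoid synthesis is the likely, but untested, cause. Glu minus Phe consequently returns to an autotroph-like value, so a conventional trophic position would hide the uptake.

Begin by subtracting each plot's mean leaf value from its Voyria shoot value, once for Glu and once for Phe. With arbuscular partners, expect somewhat under 10‰ for each, but judge by whether they clear the variation among your references.

Next, calculate shoot minus colonised root for both. A greater rise in Phe, combined with enrichment of both over the leaves, supports a fungal organic supply.

Roots contain plant tissue and only approximate the fungus, and the expected offsets are thinly documented. Check agreement among plots and with bulk δ13C, δ15N and nitrogen concentration. Only labelling could prove the transfer.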